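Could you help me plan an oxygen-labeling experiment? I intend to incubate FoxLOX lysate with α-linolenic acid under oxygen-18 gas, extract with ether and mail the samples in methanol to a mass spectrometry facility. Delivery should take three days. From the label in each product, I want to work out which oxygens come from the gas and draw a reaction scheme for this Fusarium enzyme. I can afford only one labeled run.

Settle the shipping solvent before spending the gas. Once handled in methanol, FoxLOX extracts from this substrate contain a 1:1 pair of 9-methoxy-16-hydroxy trienes. Their methoxy oxygen probably comes from the solvent, so treating every unlabeled oxygen as part of the incubation could add a false branch to your scheme.

Arrange an unlabeled rehearsal at the facility. Run a third of the fresh extract immediately by LC/MS, excluding methanol from preparation and mobile phase. Keep another third in methanol and the remainder in dry acetonitrile, both at the shipping temperature. Examine them after minutes and after three days for two matching peaks at m/z 323, calculated for the unlabeled free acids in negative mode.

If only the methanol vial develops them, mark them as probable artifacts and leave them out of the enzyme's scheme. If they appear within minutes, remove methanol from the workup too. Cold acetonitrile isn't a proven way to preserve these extracts, so with just one labeled run, do it at the facility and inject straight away.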